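Can an accurate measurement give a false history? In worm embryos, the enzyme that unwinds DNA may assemble on chromosomes, fail to activate, and be gone by mitosis, possibly because the idle form is unstable. Someone inspecting only mitotic chromosomes would decide that it had never been built.

In rats, a local lesion can remove most of the serotonin from part of the frontal cortex. Three months later the level may be normal, probably through regrowth of fibres, and the lesion appears never to have worked. Each system keeps changing between the event of interest and its measurement.

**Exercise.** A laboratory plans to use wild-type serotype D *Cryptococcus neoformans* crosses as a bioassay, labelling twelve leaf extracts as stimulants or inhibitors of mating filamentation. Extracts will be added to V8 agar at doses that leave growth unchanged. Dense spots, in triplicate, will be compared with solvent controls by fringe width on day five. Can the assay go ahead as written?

**Solution.** The assay infers a response from its final state, although intervening changes can erase what happened first. The extract is the intervention, like the lesion. Any early filamentation matches the short-lived enzyme or serotonin deficit, and day five matches the late inspection. An extract that brings mating forward might thus be labelled inactive, or even inhibitory.

There is a specific reason to suspect this. A *Cryptococcus* mutant lacking a mating repressor can filament by about 8 hours but later have a thinner fringe than wild type. The explanation is uncertain, results vary between laboratories, and extracts may not behave like mutations, so check before trusting the labels.

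Coat slides thinly with V8 containing extract or solvent, and spread the same diluted mating mixture on each. Inspect at about 8–9 hours, when controls should have few or no filaments, and again at 18 and 44. Label an extract a stimulant if filaments appear sooner and are more plentiful in the sparse interior, even if its spots end with narrow fringes.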